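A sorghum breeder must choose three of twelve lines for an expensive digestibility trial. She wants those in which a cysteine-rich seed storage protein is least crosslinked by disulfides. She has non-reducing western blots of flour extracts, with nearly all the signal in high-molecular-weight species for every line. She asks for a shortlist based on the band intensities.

The shortlist depends on whether those intensities respond to crosslinking. Suppose, as a simplification, that n disulfides hold a subunit and each breaks independently with probability p. Release requires breaking them all, so the fraction remaining bound is 1 − pⁿ.

Without reductant, p = 0 and every line gives one. Complete reduction makes p = 1 and every line gives zero. Only between these extremes does n matter: at p = 0.8, two bonds give 0.36 and eight give 0.83. Ranking the existing lanes would therefore mostly rank noise.

To reach that middle range, extract with N-ethylmaleimide to block free thiols, then heat matched aliquots identically in SDS with 0, 1, 4, 10 and 30% β-mercaptoethanol. These doses are unvalidated, and extend so high because ordinary reducing buffer may only partly reduce such proteins. Transfer whole gels and calculate oligomer/(monomer + dimer + oligomer). Fix a dose where a reference line shows both forms, and shortlist the lines that score consistently lowest across independent extracts. This ranks resistance to reductant, an indirect measure of crosslinking.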